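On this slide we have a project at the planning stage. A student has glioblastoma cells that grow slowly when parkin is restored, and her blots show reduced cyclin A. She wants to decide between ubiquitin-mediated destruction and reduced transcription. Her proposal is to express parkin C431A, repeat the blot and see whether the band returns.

A quick reading of a returning band would credit degradation, even if the whole effect were transcriptional. Changing that cysteine can also stop parkin repressing genes, and choosing alanine over serine guarantees nothing. She should put a nuclear export signal on the amino terminus of normal parkin, verify the move, and compare with wild type at equal expression. Restored transcript and protein favor repression. Restored transcript with persistently low protein favors degradation in the cytoplasm. Support for this strategy is limited, and export also prevents nuclear degradation, so she should follow up with promoter and stability measurements.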